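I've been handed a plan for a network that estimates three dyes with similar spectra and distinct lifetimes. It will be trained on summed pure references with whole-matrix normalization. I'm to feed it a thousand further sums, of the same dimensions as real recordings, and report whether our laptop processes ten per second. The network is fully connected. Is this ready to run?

Test and training inputs have one origin, and a flaw common to both would stay invisible. I think of eye scans, where every slice shows the same false gap because all detect only one polarization. Here, whole-matrix scaling probably lets the network depend on fine spectral differences, biasing real fractions while synthetic scores look splendid.

That misleads only if I use those scores to claim accuracy, and I'm reporting speed. This network performs the same operations on any matrix of that size, whether its answer is right or wrong. The plan is ready. I'll keep the normalization, run the thousand sums, and see whether they finish within 100 seconds.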